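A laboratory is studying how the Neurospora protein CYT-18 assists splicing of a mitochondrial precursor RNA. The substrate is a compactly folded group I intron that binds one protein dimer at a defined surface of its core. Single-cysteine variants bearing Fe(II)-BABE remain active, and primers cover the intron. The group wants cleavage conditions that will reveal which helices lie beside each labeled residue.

Each band sums three contributions: ordinary background, cuts from correctly docked protein, and cuts from protein bound elsewhere. Dividing by a probe-free control therefore yields

ratio = 1 + (docked cuts + stray cuts)/background.

Stray cuts become important when a promiscuous binder samples unfolded pre-mRNA. In that setting, about 9% nuclear extract can clarify the map, probably through competition for weak sites. This intron is compact and holds one dimer in a defined position, so the stray term should be negligible. Scavengers in extract would merely shrink the docked term, and the conventional purified reaction is right.

Fold the intron in magnesium-containing buffer, add just enough conjugate to saturate it, and let binding equilibrate. Move it to ice, then supply fresh ascorbic acid at 5 mM and peroxide at 0.025% for 10 minutes. Quench, isolate the RNA and reverse transcribe it. Process mock-conjugated cysteine-free protein alongside, and normalize to unaffected bands before dividing. Ratios reaching 2 indicate strong cleavage, whereas those of 1.2–2 are weak and should be reproduced.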